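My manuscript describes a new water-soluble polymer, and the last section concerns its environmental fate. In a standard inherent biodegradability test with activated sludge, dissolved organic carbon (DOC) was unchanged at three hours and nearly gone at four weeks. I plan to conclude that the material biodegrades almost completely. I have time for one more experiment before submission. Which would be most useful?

Measure oxygen consumption alongside DOC in the same sealed bottles. An unchanged three-hour reading cannot exclude later sorption of breakdown products, so your carbon may be sitting on the sludge.

Run 28 days with CO₂ traps, blanks and sufficient headspace oxygen, keeping solids at 100–500 mg/L and 2.5–4 mg per mg polymer carbon. Divide blank-corrected uptake by the dose's theoretical oxygen demand and multiply by 100. Let this percentage determine your conclusion. If it misses 60% while DOC again nearly vanishes, report removal and drop the claim of almost complete biodegradation.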